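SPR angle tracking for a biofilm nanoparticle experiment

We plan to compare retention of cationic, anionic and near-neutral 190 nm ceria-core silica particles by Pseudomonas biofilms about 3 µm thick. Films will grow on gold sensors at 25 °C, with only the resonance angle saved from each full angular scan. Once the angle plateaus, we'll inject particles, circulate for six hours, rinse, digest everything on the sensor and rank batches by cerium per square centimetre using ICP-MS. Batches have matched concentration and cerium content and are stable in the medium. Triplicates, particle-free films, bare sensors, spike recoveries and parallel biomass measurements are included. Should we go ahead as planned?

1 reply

The SPR field reaches only a few hundred nanometres above the gold, so it senses the base of a 3 µm biofilm and would miss 190 nm particles held higher up. That would be serious if you were ranking retention by angle shift, since a batch caught at the outer surface could appear not to bind. Your ranking comes from digesting everything on the sensor, however, and cerium counts at any depth. Saving only the angle loses optical detail that this measurement does not need.

The angle does decide when you inject, and a plateau could mean that the bottom layer has filled while the upper film keeps growing. To distort the comparison, though, the films would have to differ appreciably between particle groups. All start under the same conditions and the same injection rule, while triplicates and parallel biomass measurements show whether variation in growth is large enough to matter.

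Could the cerium be somewhere other than in the biofilm? Particles might stick to exposed gold, and dense ceria cores can settle over six hours. But these batches share a size and cerium content, remain stable in the medium, and are circulated and then rinsed, so settling should not strongly favour one. The bare sensors will reveal any batch with a marked affinity for the substrate. Medium components may modify the surface charges, but that is part of retention under your chosen conditions.

Finally, ceria inside silica is difficult to dissolve, and unequal recovery could create a false order. Here the core and shell materials are common to all three batches, and their surface groups are unlikely to control a digestion strong enough to open them. You already have spike recoveries to assess analytical losses and particle-free films to establish background.

Yes, go ahead as planned. I am confident that the design can rank total cerium retained after rinsing, to the resolution your triplicates allow, and that is the comparison you set out to make.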